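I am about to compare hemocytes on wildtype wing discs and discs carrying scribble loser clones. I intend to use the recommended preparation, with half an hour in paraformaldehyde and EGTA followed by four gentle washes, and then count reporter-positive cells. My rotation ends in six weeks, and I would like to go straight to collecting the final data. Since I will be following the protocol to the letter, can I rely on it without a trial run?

No, give one batch to a check. That preparation is expected to clear most hemocytes from wildtype discs and leave more on competing ones, but labs get differing results. Excess washing also depletes competing discs, so without a check you could not interpret a negative.

Fix both genotypes together for 30 minutes at room temperature in PBS containing 4% paraformaldehyde and 0.05 M EGTA. Count after zero, four and ten gentle 10-minute washes in PBS with 0.1% Tween-20, and give a separate set four vigorous washes. Expect the unwashed numbers to scatter widely.

For each condition, divide the mean count on competing discs by the control mean. A ratio that grows with gentle washing supports unequal retention and should be confirmed on fresh larvae. A steady ratio means washing is not creating the contrast. A gap that vanishes only with vigorous washing points to force. No gap anywhere, despite competing clones, means the effect does not reproduce in your hands.

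If the gap holds, lock in one protocol, collect your final data, and present the washed counts as retention with the unwashed counts beside them.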